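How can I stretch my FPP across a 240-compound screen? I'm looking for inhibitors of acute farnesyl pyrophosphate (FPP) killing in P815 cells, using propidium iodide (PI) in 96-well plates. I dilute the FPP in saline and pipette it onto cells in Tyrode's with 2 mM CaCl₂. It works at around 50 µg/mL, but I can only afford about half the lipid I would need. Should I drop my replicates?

Your wells already contain calcium when the FPP arrives. Killing requires calcium, but FPP can precipitate in its presence, probably leaving less for the cells. Diluting the stock in saline does not protect it in the well.

Before dropping replicates, **give FPP 10 minutes with the cells in calcium-free saline, then add calcium**. Expect the detection threshold to fall roughly three- to sixfold, to around 9–12 µg/mL.

1. Wash twice with calcium-free PBS and resuspend in 0.9% NaCl containing about 2.5 µg/mL PI.
2. Dispense 80 µL, containing 100,000 cells, per well. Preincubate with compounds for 20–30 minutes.
3. Take a baseline near 531 nm excitation and 632 nm emission.
4. Add 20 µL of 5× FPP in saline and mix. Working stocks of 30, 45, 60, 90 and 150 µg/mL cover 6–30 µg/mL final.
5. Leave every well for the same 10 minutes. Fluorescence should remain flat.
6. Add 2 µL of 100 mM CaCl₂ to reach 2 mM, and mix.
7. Read at once and every 30 seconds for 60 minutes, then divide by each well's baseline.

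The response is steep, so allow roughly 50 minutes for a signal at 9 µg/mL and 20 minutes at 12. Screen at the lowest reliable dose, probably 12–30 µg/mL.

Confirm that neither FPP nor calcium causes uptake alone, and look for precipitate under a microscope. Use 100 µM triphenylphosphine oxide as a protective control, and check that hits aren't just chelating calcium. Keep potassium around 5 mM or below, since high levels delay or block death. Magnesium won't substitute for calcium.

Saline and Tyrode's also differ in other ingredients, so addition order isn't proven to explain the saving. Try both orders in one buffer first. Retitrate if you change cells, and keep calcium present throughout if you later want potency under tissue conditions.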